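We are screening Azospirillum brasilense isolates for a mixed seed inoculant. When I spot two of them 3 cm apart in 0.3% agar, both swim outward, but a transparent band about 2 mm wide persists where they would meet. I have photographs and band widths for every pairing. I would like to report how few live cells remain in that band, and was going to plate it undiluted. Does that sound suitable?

Dilute it, because that band could be crowded. With swimming Bradyrhizobium, clear gaps can hold around 10⁸ CFU/ml, and agar 4 mm beyond an outer edge around 10⁷, about a hundred times what exponential extrapolation from a visibility threshold suggests. Your species may differ. Disperse 100 µl of band in 900 µl of diluent, plate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, and divide colonies by (0.02 × dilution). Before claiming killing, use live/dead staining and test outgrowth in fresh medium, since the cells may merely be suppressed.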